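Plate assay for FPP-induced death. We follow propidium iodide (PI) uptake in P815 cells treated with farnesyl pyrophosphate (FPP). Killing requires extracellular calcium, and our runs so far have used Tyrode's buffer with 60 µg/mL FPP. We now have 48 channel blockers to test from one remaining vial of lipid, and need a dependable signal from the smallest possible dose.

Give FPP first and calcium last. FPP can precipitate in calcium-containing wells, even from a calcium-free stock. Expect to need 30–60 µg/mL in Tyrode's, but around 9–12 µg/mL as follows.

1. Wash cells twice in calcium-free PBS to remove residual calcium.
2. Plate 100,000 cells in 80 µL of 0.9% NaCl with 2.5 µg/mL PI. Avoid high potassium, which inhibits death.
3. Allow blockers 20–30 minutes to act, then record baseline fluorescence (531 nm excitation, 632 nm emission).
4. Mix in 20 µL of 5× FPP in saline. Pilot 6, 9, 12, 18 and 30 µg/mL final, because the response is steep.
5. **Wait 10 minutes**, so cells meet the lipid without calcium.
6. **Mix in 2 µL of 100 mM CaCl₂.** The resulting 2 mM starts the killing, so keep delays identical.
7. Read every 30 seconds for an hour, dividing by baseline to correct for starting differences.

Include FPP-only and calcium-only controls, and screen at the lowest reproducible dose. The buffers differ beyond calcium, so precipitation is a likely but unproven explanation. Compare both addition orders in saline during your pilot.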